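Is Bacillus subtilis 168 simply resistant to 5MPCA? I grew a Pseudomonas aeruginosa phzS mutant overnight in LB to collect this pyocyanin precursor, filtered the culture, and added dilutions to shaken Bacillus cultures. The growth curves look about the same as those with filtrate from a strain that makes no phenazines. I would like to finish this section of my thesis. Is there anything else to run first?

Your filtrate may lack 5MPCA, because knocking out phzS does not reliably make it accumulate. Reports conflict, so check yours by LC-MS (positive mode, m/z 239.0815). If it is missing, switch to E. coli K-12 expressing phzA-G, phzM and a phzS allele frameshifted at nucleotide 998. Culture it overnight in LB at 30 °C, selecting with an antibiotic your Bacillus tolerates. Filter, confirm production, and add 5 mM dithiothreitol just before use to increase potency. Retest aerobically from full strength against identically treated empty-vector filtrate before claiming resistance.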